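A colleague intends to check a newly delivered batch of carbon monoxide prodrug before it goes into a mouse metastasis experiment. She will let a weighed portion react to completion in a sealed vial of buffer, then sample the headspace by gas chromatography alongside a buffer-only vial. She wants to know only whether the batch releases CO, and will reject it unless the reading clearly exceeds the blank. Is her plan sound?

Her plan is sound. Demanding a CO rise causes trouble when choosing doses in immunocompetent mice with breast cancer metastases, where a prodrug can slow tumors although lung CO looks unchanged an hour later. Here, however, the reaction finishes inside a closed vial. No tissue contributes background, nothing clears the gas, and there is no passing peak to miss. Released CO accumulates where she samples it, so the measurement directly answers her question. She should run the check as written and accept the batch only if it reads clearly above the blank.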